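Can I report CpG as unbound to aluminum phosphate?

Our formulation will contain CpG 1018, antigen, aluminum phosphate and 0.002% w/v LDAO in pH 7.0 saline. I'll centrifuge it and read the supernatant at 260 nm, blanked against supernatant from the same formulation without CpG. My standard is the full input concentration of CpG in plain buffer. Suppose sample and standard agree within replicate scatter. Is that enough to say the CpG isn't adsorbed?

Best answer: Yes, report it as unbound. Calculate the free fraction by dividing the blank-corrected supernatant absorbance by that of your standard, allowing for any dilution. Agreement means that essentially all the CpG is still dissolved.

The time to worry is when CpG goes missing. At 0.05%, LDAO can strip CpG 1018 from solution without help from aluminum, even in neutral saline that looks perfectly clear. A reference containing the same detergent then loses CpG too and disguises the loss. This varies between labs, so anyone in that position should compare aluminum-free recovery with and without LDAO in their own buffer and keep the detergent as low as their antigen allows.

Your standard is in plain buffer, so detergent cannot have depleted it, and your supernatant would match it. Nothing would be missing through either adsorption or precipitation. That full recovery is what settles the matter, more than the low LDAO concentration itself.

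State the buffer, LDAO level and replicate spread, and write that the CpG remains free in this formulation.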